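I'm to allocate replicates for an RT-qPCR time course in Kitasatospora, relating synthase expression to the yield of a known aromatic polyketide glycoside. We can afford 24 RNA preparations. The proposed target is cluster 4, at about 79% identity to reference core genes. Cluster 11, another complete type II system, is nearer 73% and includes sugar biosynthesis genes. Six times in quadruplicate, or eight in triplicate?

Either layout inherits a target picked by family resemblance. Widely conserved genes probably tell me who is related to whom more reliably than who makes what. If cluster 4 is a bystander, I'll measure it precisely and may decide that yield is unrelated to transcription.

The poorer core match can be the producer in Streptomyces, though labs' results disagree and I can only suspect it in this genus. I'll search with characterized enzymes for our particular sugar. If the full set and a glycosyltransferase lie in 11, my working hypothesis is that 11 makes both scaffold and sugar.

I'll take six times in quadruplicate, spanning nonproducing and producing phases, and assay both ketosynthases in every sample. Whichever follows production gets a knockout and complementation before I call it the source.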